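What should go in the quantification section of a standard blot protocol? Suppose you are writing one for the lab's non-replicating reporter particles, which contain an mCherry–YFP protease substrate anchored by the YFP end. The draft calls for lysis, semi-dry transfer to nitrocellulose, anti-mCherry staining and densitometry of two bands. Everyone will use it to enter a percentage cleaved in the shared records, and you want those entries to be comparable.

The percentage comes from product signal P and uncleaved signal U, combined as P/(P + U) on the assumption that both species are recovered and detected equally. For these particle lysates, the anti-mCherry result falls several-fold below the anti-GFP result, so the draft risks recording substantial cleavage as negligible.

Require duplicate lanes, one for each antibody, quantified below saturation. Have users read the anti-GFP value alongside imaging of mCherry release from permeabilized particles, which avoids transfer and better matches the higher estimate. Label the mCherry column as suitable for broad trends and possibly far too low in absolute terms.

If someone needs an absolute mCherry figure, they can try blotting equal molar amounts of fully cleaved and uncleaved reporter beside their samples. They then calculate k = P(fully cleaved)/U(uncleaved) and use P/(P + kU).

Is that sure to work? The paired lanes can be relied on to expose a large disagreement between antibodies. Calibration is only worth a try, being untested for these reporters and dependent on k staying constant. Make the paired lanes and release assay standard, and leave calibration optional.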